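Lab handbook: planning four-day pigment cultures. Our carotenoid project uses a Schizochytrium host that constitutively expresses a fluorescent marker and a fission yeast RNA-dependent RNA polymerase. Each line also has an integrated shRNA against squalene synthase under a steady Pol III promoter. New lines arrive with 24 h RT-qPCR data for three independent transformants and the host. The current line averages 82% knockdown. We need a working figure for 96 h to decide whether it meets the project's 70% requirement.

This host already expresses an RNA-dependent RNA polymerase (RdRP). Ordinary Schizochytrium lacks that enzyme, which may explain why its shRNA knockdown fades during a culture despite a steady promoter. In such strains, an early reading needs a provisional cut of about 20 points to predict 96 h. The fission yeast enzyme stabilises silencing, so the cut does not belong in forecasts for our lines. Use the early value in the usual way.

1. Confirm that the reference RNA came from the same RdRP host without the shRNA, grown in the same medium for the same time. A mismatched reference would mix silencing with differences in background or growth stage.

2. Normalise target mRNA to validated reference transcripts to obtain R. This corrects for unequal amounts of input material.

3. Calculate K = 1 − R_shRNA/R_host for each transformant, and record the mean and spread. Independent integrations can behave differently, so a single clone may misrepresent the construct.

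4. Carry the mean forward as the planning value. For the current line, enter 82% and note that it was measured at 24 h, so that nobody mistakes the forecast for a harvest measurement.

5. Compare that value with the requirement. The current line clears 70%, so schedule its pigment cultures, using transformants that individually pass.

6. Collect RNA from the line and the host along with the routine pigment samples at 24, 60 and 96 h. Evidence on how steady silencing remains across different constructs is limited, and these samples supply actual values for the final record. There is no need to delay the run for them.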